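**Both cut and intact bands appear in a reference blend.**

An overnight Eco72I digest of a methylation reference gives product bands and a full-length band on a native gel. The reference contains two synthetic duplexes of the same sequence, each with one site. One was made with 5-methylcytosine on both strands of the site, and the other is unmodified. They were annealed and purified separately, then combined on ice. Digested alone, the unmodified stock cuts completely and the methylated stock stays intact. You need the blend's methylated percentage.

Most people would first divide the intact band's signal by the total signal in the lane, and that is the right approach here.

**When it would mislead:** The calculation fails if some molecules are methylated on only one strand. Eco72I cuts very roughly half of those at 1.8 units per pmol in 16 hours at 37 °C, so they contribute to both the intact and product bands. Such samples need hemimethylated standards.

**Why it holds here:** Each strand was paired with a partner of the same methylation state before blending. Stable duplexes combined cold and digested well below their melting temperature keep those partners. The separate digests already show how both components behave, and two sets of bands are what their mixture should give.

**Action:** Use an unsaturated image and subtract the background. With a stain that reports DNA mass, add both product bands to the intact band to obtain the total. Report 100 × intact/total as the methylated percentage. No further calibration or change to the digest is needed.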